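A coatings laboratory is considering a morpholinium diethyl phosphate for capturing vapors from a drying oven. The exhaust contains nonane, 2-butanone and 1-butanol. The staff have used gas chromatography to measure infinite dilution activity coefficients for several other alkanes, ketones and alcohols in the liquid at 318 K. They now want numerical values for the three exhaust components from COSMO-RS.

Each measured coefficient comes from a retention volume, which reflects the free energy of dissolving the vapor. Relative to the pure liquid solute, the excess chemical potential is RT ln γ∞.

If the model gets that energy wrong by δ, then d = ln(predicted/measured) = δ/RT. Related solutes make similar contacts with the ions, so they share much of this error. Costlier quantum chemistry need not shrink it, probably because the interaction model is the limitation.

Within a family, mean(d²) = mean(d)² + variance(d), which captures both bias and scatter. The rule follows: run all three levels with matching input files, and give each family the level minimizing √mean(d²). First halve any separate-ion γ∞ not already converted, since measurements count ion pairs. Percentage errors would reward low predictions, whose error cannot exceed 100%.

For nonane, expect the cheapest level, BP-SVP-AM1, to win while falling short, perhaps twofold. BP-TZVP falls shorter, and BP-TZVPD-FINE is roughly an order of magnitude high. FINE should win for butanone and butanol, as for ethers. Findings differ among groups, so let the laboratory's own measurements decide.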